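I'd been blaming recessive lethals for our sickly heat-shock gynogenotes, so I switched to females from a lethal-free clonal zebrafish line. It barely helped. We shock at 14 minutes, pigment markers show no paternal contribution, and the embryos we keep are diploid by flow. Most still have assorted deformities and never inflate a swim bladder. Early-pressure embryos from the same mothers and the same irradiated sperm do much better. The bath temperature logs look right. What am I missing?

The likeliest culprit is the timing of the heat shock, which can restore diploidy while damaging development. With clonal mothers and shared sperm, the healthier pressure embryos argue strongly against genetics or irradiation.

At 14 minutes the pronuclei are still converging and heat is poorly tolerated. Try about 18, between their fusion and the first mitosis. This brief window can shift, so split several clutches among starts every two minutes from 14 to 24, holding them at 28 °C beforehand. Select embryos that stall for exactly one cleavage, at one or two cells, and score day 5 to 7 swim bladders per fertilized egg, since healthier embryos needn't mean higher yield. Shock normally fertilized eggs too, but score those at one day because tetraploids die by about five.

If all timings are poor, lower the temperature by 0.5 °C or shorten to 90 seconds. Check chromosome spreads as well, because flow can miss modest aneuploidy.

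Early pressure remains a good fallback, although from heterozygous mothers it won't give complete homozygosity.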